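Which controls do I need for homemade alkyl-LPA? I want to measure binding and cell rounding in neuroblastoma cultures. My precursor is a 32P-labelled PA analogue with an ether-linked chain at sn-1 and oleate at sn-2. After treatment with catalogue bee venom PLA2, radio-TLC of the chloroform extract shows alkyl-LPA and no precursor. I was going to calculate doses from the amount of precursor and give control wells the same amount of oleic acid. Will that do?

It may not, because both your doses and your control assume that the reaction stops at LPA. Commercial bee venom PLA2 can also produce the dephosphorylated lipid, in your case monoalkylglycerol. It stays in the chloroform while its label goes into the water, so radio-TLC misses it. Your cells could receive less LPA than intended, plus a lipid that oleic acid does not control for.

The evidence is qualitative, and the phosphatase thought responsible has not been isolated. Test your own lot this way.

1. Set up a small time course, including a tube without enzyme. If you can get precursor labelled in the backbone or ether chain, add it, since that label survives phosphate removal.

2. Count the input and both phases at each time. Separate aqueous inorganic phosphate from leftover LPA by chromatography or butanol re-extraction.

3. Work out f = (phosphate counts with enzyme − phosphate counts without enzyme) / input counts. If all the precursor passed through LPA, each mole gave 1 − f moles of alkyl-LPA, f of monoalkylglycerol and one of oleic acid, before extraction losses.

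4. Run a separate plate in hexane/diethyl ether/acetic acid, about 60:40:1, because phospholipid solvents push neutral lipids together near the front. Include fatty acid, monoglyceride and diglyceride standards, preferably the matching ether forms, and stain with primuline. A diglyceride-type spot suggests that the precursor is losing phosphate too.

5. If monoalkylglycerol builds up, cut the time or enzyme dose, or try a purer enzyme. For cell work, isolate the alkyl-LPA by preparative TLC and confirm its purity by staining.

6. Base your doses on a phosphate assay of the recovered LPA, or on its counts divided by the precursor's decay-corrected specific activity. The surviving LPA keeps that specific activity.

You can treat the unpurified extract as alkyl-LPA plus oleic acid only if phosphate release and monoalkylglycerol both turn out to be negligible.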